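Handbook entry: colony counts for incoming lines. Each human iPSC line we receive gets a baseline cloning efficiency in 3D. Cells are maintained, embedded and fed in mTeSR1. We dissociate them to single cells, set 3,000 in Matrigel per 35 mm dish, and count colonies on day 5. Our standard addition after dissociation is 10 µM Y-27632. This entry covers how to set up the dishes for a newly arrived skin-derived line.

Seed in mTeSR1 with 10 µM Y-27632 as usual. The inhibitor can fall short when sparse single cells are embedded in Essential 8, which lacks albumin, and in that medium you would add 1% serum albumin alongside it. However, mTeSR1 already contains albumin, so that reason for supplementing does not apply.

1. Add 10 µL of 10 mM Y-27632 to 10 mL of complete medium. This limits the cell death triggered by dissociation.
2. Suspend 3,000 cells in 100 µL of this medium and mix with 100 µL of cold Matrigel. Disperse them well, because aggregates give colonies that are not clones.
3. Leave at 37°C for 30–60 minutes before adding 3 mL of the same medium, so that the gel stays intact.
4. On day 5, calculate percentage cloning efficiency as 100 × colonies / 3,000. This is the line's baseline under these conditions.
5. Check agreement across three dishes before recording the value. Experience with survival supplements is mixed between labs, so rely on counts from the line itself.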